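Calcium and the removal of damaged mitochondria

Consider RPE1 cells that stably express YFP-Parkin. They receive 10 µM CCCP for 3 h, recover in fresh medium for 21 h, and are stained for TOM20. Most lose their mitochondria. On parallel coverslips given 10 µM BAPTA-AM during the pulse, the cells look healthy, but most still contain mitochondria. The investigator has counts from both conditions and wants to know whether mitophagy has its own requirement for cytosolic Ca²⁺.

These counts arise from two processes in sequence. Damaged mitochondria are first selected, and then destroyed by the machinery that handles all autophagic cargo. A routine 10 µM dose of BAPTA-AM can stall that shared machinery in cells that look healthy. Retained mitochondria therefore do not establish a mitophagy-specific requirement. The dose must first be chosen by measuring autophagic flux.

1. Prepare vehicle and 2.5, 5 and 10 µM BAPTA-AM, each with and without CCCP. Confine the chelator to the 3 h pulse, and load it identically in every assay.
2. Set up paired wells for each condition. Give one 200 nM bafilomycin A1 for about 2 h before harvest to stop lysosomal degradation.
3. Blot for LC3 and normalize the lipidated form, LC3-II, for loading.
4. Calculate flux = LC3-II with bafilomycin − LC3-II without it. The subtraction is essential, because a strong band can reflect either induction or blocked turnover.
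5. Reject every dose that suppresses flux relative to its matching vehicle. In Parkin-expressing RPE1 cells, 5 µM is the best starting candidate, as it can inhibit mitophagy without detectably impairing flux.
6. At an accepted dose, repeat the pulse and recovery, and score the percentage of cells retaining more than five mitochondria. If only rejected doses inhibit clearance, chelation cannot establish a specific role.

Follow up any remaining inhibition by imaging fragmentation, Parkin recruitment and perinuclear clustering in live cells. Compare equimolar EGTA-AM, which binds Ca²⁺ far more slowly. Inhibition by BAPTA alone suggests fast, local signals, although off-target effects remain possible. Seek genetic support by silencing the mitochondrial Ca²⁺ uniporter or all three IP3 receptors together.

The evidence for 5 µM is limited to one cell line and lacks direct Ca²⁺ measurements. Verify the window in your own cultures, remembering that a nonsignificant difference does not prove that flux is intact.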